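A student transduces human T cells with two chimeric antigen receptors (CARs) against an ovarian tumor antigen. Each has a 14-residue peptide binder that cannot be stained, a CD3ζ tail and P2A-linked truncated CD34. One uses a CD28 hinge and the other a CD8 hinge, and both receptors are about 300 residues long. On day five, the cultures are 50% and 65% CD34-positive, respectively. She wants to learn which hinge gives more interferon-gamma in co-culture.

Detect the CAR protein with an anti-CD3ζ western blot before adjusting any cell numbers.

**Question 1. Why are the CD34 percentages insufficient?**

A shared transcript does not ensure that both proteins accumulate. One of two closely related constructs can give strong CD34 staining with almost no CAR. Matching on CD34 would then make an expression failure look like an inferior hinge. Why and how often this occurs are unknown, so each final construct needs checking.

**Question 2. How should she run and read the blot?**

She should wash and lyse about five million cells per construct, along with untransduced cells from the same donor. A known expressing CAR and marker-free versions are useful additions. She loads equal protein on a reducing gel and probes the cytoplasmic region of CD3ζ, starting near 0.2 µg/mL antibody. GAPDH runs close to these small CARs, so it needs a separate antibody species and fluorescence channel.

Every lane should show endogenous CD3ζ near 16 kDa. The CAR should run around 300 × 0.11 = 33 kDa, or higher with glycosylation, and be absent from untransduced cells. A far heavier band may be an uncleaned CAR-CD34 fusion. She divides each unsaturated CAR signal by GAPDH, then by 0.50 or 0.65. This approximates total CAR per transduced cell. It has no validated threshold and does not establish surface display.

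**Question 3. How does the result determine the co-culture?**

With comparable expression, she dilutes the 65% culture to 50% using three untransduced cells per ten cultured cells, then bases effector-to-target ratios on CD34-positive counts. With substantially different expression, she reports the comparison as confounded.

A faint or absent CAR band alongside good endogenous CD3ζ indicates an expression failure, which extra cells cannot correct. She should sequence the plasmid and test the CAR without the marker cassette. If expression and function recover, she compares both hinges without markers, or in another shared format that she verifies again.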